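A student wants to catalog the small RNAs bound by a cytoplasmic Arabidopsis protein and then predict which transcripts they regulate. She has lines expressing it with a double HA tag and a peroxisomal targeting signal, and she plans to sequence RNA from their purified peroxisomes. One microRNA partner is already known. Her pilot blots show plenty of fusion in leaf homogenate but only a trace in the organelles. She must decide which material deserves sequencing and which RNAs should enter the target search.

Choose material by whether the known microRNA reaches peroxisomes in a signal-dependent way, and keep any line that passes, however weak its protein band.

Question 1. Why should she avoid ranking lines by the organelle blot?

That band reflects protein survival and retention as well as entry. An HA fusion can be abundant in homogenate and deliver RNA efficiently while being nearly undetectable in peroxisomes, even with an antibody against the protein. Ranking by band strength could discard her useful lines. Degradation or export might explain this, but neither is established, and the evidence is narrow enough that each fusion needs testing.

Question 2. How does she qualify a line for sequencing?

She first makes matched lines with and without an exposed signal at the extreme C-terminus. She adds an untagged version if she has a suitable antibody, and otherwise considers a minimal tag. She purifies peroxisomes in parallel from about 20 grams of fresh, never frozen, leaves per sample, recovering both RNA and protein. She blots separately for hydroxypyruvate reductase and the fusion, uses a loading series to choose a larger load for the fusion, and reports the difference.

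The deciding test is that, across biological replicates, the microRNA appears only in peroxisomes of the targeted line. Both homogenates must contain it, and marker recovery must be comparable. If neither RNA nor fusion is detectable, import is unproven and the C-terminus may be buried.

Question 3. Which sequences should enter the target search?

She takes those that reproducibly depend on the signal and compares them with an immunoprecipitate of the identically tagged, untargeted protein. RNAs found only in peroxisomes may be real partners, probably because cargo accumulates and stays enclosed after release. She checks by immunoblot or mass spectrometry that other RNA-binding proteins did not bring them in. The catalog will miss RNAs that are unstable inside peroxisomes, and it measures neither affinity nor the fraction of fusion imported.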